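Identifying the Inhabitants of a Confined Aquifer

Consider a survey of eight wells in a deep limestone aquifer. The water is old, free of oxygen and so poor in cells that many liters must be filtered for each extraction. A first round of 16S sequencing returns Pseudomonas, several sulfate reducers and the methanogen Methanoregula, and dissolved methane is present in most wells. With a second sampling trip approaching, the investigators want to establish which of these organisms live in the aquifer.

When samples contain little DNA, material from reagents and equipment can supply many of the reads. Deleting published contaminant genera is insufficient, because the underlying surveys concentrated on bacteria. Archaea, including methanogens, also occur in extraction blanks, pass the filter and may happen to suit the chemistry. Deleting a fraction f of reads then multiplies their share by 1/(1 − f), so removing half doubles it.

Of the following steps, the first two matter most.

1. Collect field blanks and any drilling or service water, and prepare extraction and no-template controls. Sequence them with the samples even if the gel shows nothing.
2. Run every control with every primer set used on the samples. Bacteria-specific primers cannot test Methanoregula, although some broad V4V5 primers cover both domains.
3. Compare unfiltered counts and prevalence at single-nucleotide resolution. A variant shared with laboratory blanks points toward the laboratory, whereas one shared only with field controls points toward sampling.
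4. Examine overlaps before removing them. Aerosols and barcode errors can move true aquifer sequences into blanks, so look for neighboring or co-sequenced samples rich in the variant. Inspect listed genera such as Pseudomonas too, since reads below roughly 97% identity to references may be misclassified residents.
5. Apply a second method, such as SourceTracker with the controls as sources, remembering that its "unknown" fraction can hide unsampled contaminants. Support key taxa with independent extractions, genomes or cultures.
6. Describe variants that recur in wells and are absent from suitable controls as probable residents. Describe those comparably represented in controls as possible contaminants. Where controls are lacking, give the percentage of filtered reads and state that origin is unresolved. Sequencing leftover reagents from the same lots partly fills that gap.

The source and usual frequency of methanogens in blanks remain uncertain, and no abundance is known to be safe. Methanoregula may well be a resident, and the survey's own controls are the way to test that.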